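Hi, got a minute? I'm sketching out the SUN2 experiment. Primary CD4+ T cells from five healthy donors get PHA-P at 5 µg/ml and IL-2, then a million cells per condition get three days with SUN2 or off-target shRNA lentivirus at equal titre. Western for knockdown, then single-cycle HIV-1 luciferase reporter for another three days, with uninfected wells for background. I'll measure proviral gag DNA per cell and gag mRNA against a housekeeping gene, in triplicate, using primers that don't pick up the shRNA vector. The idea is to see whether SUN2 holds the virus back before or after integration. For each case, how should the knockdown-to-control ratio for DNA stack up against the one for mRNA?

A single-cycle virus can't spread, so gag DNA per cell counts the genomes that got established, and gag mRNA reflects that number multiplied by the output of each. After three days in dividing T cells, much of the unintegrated DNA has decayed or been diluted, making gag DNA a reasonable proxy for provirus. Dividing the mRNA ratio by the DNA ratio therefore gives the change in expression per genome.

Six days of lentiviral shRNA could stress the cells or shift their activation, but the off-target cells come from the same donor and get the same stimulation, titre and timing. That burden is shared and should largely cancel in your ratios, so it doesn't change the predictions.

If SUN2 acts before integration, knockdown should raise DNA and mRNA by about the same factor. For example, threefold more DNA would give roughly threefold more mRNA, because there are more proviruses, each working at the usual rate.

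If SUN2 acts after integration by restraining transcription, the DNA ratio should stay near 1 while the mRNA ratio rises, say to 3. If it acts at both stages, both will rise, with mRNA rising further. Luciferase should broadly follow the mRNA in each case.

Average the triplicates, calculate both ratios within each donor, and compare them on a log scale with the five donors as your replicates.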